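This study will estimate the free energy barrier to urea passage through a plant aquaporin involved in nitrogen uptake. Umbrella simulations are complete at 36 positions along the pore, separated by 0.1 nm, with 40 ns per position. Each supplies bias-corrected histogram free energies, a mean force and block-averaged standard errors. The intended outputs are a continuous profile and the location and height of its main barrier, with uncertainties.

**Noise model.** We will use a Gaussian process and estimate two noise variances jointly with its kernel: σf² for every histogram value and σd² for every mean force. Block errors will serve only for comparison, because they omit kernel mismatch, numerical error and unmodeled correlations. Imposing them can force the length scale down until the fit treats those discrepancies as features of the pore.

**Estimation.** The analysis will proceed in five stages.

1. The kernel w² exp[−(x−x′)²/(2ℓ²)] and its derivatives will define the joint covariance K. The observation covariance will be C = K + blockdiag(σf²I, σd²I), stabilized by minimal jitter.
2. Broad normal priors on ln ℓ, ln w, ln σf and ln σd will reflect the window spacing and observed energy and force scales. They will admit noise far larger than the block errors.
3. Offsets will be integrated out using P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H links histogram values to their windows and is zero for forces.
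4. The log priors will be added to the leave-one-out score for observations y, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Four dispersed No-U-Turn chains will each take 500 warmup steps and 1,000 draws. Acceptance requires R̂ below 1.01 and effective sample sizes above 200.
5. The reported profile will be the mean over draws. Its covariance will sum the average conditional covariance and the covariance of conditional means.

**Diagnostics.** Multiple modes or a length scale far below 0.1 nm will prompt investigation, whereas noise above the block errors is anticipated. Refits with fewer windows and truncated trajectories should show greater uncertainty. Well-sampled regions will be compared with weighted histogram analysis.

**Limitations.** Evidence for this noise model is thin and does not cover channels, and fixed noise may be adequate if the kernel fits well. Intervals may understate the error, and the zero prior mean can depress barriers where windows are sparse.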